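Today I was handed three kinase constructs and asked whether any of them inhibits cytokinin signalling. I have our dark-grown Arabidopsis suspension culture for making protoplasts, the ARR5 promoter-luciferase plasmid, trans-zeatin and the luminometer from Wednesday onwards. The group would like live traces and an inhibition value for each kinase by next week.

I need a sizeable response before I can measure its loss. Transfecting the evening before would be convenient, but basal luciferase would build up and bury most of the induction. The cells could still induce their own transcripts, so that would be no reassurance.

I will transfect at 09:00, split each sample and begin five-minute readings with 200 µM D-luciferin at 15:00, then add 1 µM zeatin or mock at 16:00. The instrument can run at 25 °C until 02:00.

Starting early is not sufficient, because reporter alone may gain under ten percent in integrated light. I need the B-type regulator ARR2 as well. Each 200,000 cells will get 3 µg reporter, 1 µg ARR2 and 1 µg kinase or empty vector, in five replicates with equal total DNA.

I will also run samples without ARR2, and ARR2 with wild-type ARR22, which should block induction, or non-phosphorylatable ARR22, which should not.

My response, S, is the post-treatment zeatin area minus the mock area. Inhibition is 1 − S(ARR2 plus kinase)/S(ARR2). Before calling anything negative, I will confirm its expression and titrate ARR22 to check sensitivity.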